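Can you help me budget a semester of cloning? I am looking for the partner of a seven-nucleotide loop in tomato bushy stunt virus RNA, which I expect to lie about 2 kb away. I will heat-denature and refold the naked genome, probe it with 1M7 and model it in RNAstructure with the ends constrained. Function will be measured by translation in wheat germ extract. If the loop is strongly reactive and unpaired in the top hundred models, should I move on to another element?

Writing off the loop would confuse being flexible in the tube with having no functional partner. In this refolded genome, SHAPE-directed folding and its suboptimal models leave out some functional long-range pairings, partly because few molecules in the sample form them. A functional strand can be highly reactive.

Run RNAstructure with your data (slope 2.6, intercept −0.8 kcal/mol) and again without them, using otherwise identical settings and no distance limit. Collect the loop's distant partners from both optimal structures, including any that are reactive or paired differently in the other model. Expect the second run to fill only part of the gap, as its value rests on one known pairing.

If neither run offers a partner, or both lack a known or covarying contact, first try freeing the ends and searching directly for complementarity.

Budget three constructs per candidate: a loop mutant, a partner mutant and the double that restores pairing. Reassay small defects under competition, and pursue the partner whose compensatory change rescues translation.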